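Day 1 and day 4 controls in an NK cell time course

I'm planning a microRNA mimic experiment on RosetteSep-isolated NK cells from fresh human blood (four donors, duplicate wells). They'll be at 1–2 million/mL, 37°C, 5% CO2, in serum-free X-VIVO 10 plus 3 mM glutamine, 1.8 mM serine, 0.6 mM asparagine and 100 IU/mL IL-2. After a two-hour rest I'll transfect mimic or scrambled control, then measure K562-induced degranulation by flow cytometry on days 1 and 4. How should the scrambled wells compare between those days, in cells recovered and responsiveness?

The scrambled wells should still hold a healthy, responsive NK population on day 4. Expect viable cell recovery to be similar to day 1 or modestly lower, and K562-induced degranulation to be about the same or somewhat higher.

The absence of serum might seem a risk over four days, since NK cells die quickly in unsupplemented basal medium without cytokines. Your conditions are quite different. X-VIVO 10 is formulated for serum-free culture of human blood cells and supplies albumin, transferrin and insulin, covering much of what serum would provide. The main survival signal NK cells need comes from IL-2 or IL-15, and 100 IU/mL IL-2 is enough to sustain them for this period. You have also added amino acids, and 1–2 million cells per mL is a suitable density for cells that are barely dividing. Serum matters more for prolonged expansion, so there is no reason to add it here.

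Cell numbers should change fairly little. Some cells will be lost after isolation and transfection, much of that by the day 1 measurement. Fresh NK cells are slow to enter the cell cycle, and at this IL-2 dose early division is mostly confined to the small CD56-bright subset. You should therefore plan on no expansion and seed enough to allow for some handling loss.

Responsiveness should hold because IL-2 also primes the cells, supporting activating receptor expression, adhesion and granule contents. That priming is already under way on day 1 and continues over the following days. Both time points should show a clear CD107a response above the no-target background, and differences between donors may well exceed the difference between days.

Use the same ratio of viable NK cells to K562 each time, and compare the mimic with the scrambled wells from the same donor and day. Those wells will be a sound baseline at both time points.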